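Dear student,

A crystal grown for weeks in ethanol and water can contain a carboxylic acid where the chemist put a trifluoromethyl group. This seems unusual, but someone who trusts the original formula may explain away the odd X-ray data as disorder and describe the wrong compound.

Likewise, certain vaccine proteins, stable in buffer, become unrecognisable to antibodies after a few warm days with an immune-stimulating additive. Nobody knows why, so I claim no common chemistry. In each case, though, the substance stops matching its label while it sits. Now to your proposal.

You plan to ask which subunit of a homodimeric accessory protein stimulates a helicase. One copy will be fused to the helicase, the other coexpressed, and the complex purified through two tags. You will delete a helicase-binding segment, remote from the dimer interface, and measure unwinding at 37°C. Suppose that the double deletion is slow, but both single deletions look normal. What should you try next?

Your tags certify the material as it leaves the column, much as the chemist's formula describes what entered the vial. Afterwards the original can decline and its products take over. If deleting the fused segment loosens your complex, the unfused subunits could pair into wild-type dimers and stimulate nearby helicases. You would declare the segments interchangeable when the fused one might do all the work. Unlike the chemist, you would find every chain chemically unchanged, so you must weigh the assemblies.

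Removing a partner contact can break up a tethered GTPase complex despite an untouched dimer interface, and the liberated dimers probably conceal the defect. Before making more mutants, find out whether yours also separates. Put all four constructs through size exclusion with multiangle light scattering at 37°C in unwinding buffer. Then titrate free wild-type dimer into the double deletion, which should speed up if rescue is plausible. Treat a normal rate as evidence that a segment is unnecessary only where that construct stays a single species of the expected mass.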